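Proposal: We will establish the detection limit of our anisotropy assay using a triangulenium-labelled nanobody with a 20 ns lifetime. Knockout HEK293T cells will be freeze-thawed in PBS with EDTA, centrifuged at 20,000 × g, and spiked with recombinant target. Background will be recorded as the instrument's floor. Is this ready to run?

Review: The plan assigns a reading to one source although the sample contains another contributor. Whatever a cleanup leaves behind then gets misattributed. Legume protein gels, for example, can test soft, probably because of air that survived spinning, and their protein network takes the blame.

Your leftovers are DNA and RNA, which may slow the probe through viscosity or dye binding. Expect a raised blank and a narrowed range, wrongly charged to the instrument.

Please revise before running. Soluble nucleic acids persist in clear supernatant and should be suspected first. Replace EDTA with 5 mM MgCl2, which the enzyme needs, and add a Benzonase-type nuclease for 90 minutes at 37 °C before centrifuging. Include a no-enzyme control, extend digestion until background plateaus, and only then assess optical background and calculate the limit.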